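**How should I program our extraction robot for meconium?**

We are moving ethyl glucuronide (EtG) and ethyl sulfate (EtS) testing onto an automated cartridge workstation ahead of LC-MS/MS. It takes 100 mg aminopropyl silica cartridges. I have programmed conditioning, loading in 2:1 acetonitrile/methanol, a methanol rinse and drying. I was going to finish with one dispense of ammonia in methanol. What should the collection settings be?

**Best answer:** Allow two collection positions and change that reservoir. On a robot, just as on a manifold, basic methanol sweeps meconium interferences off with your analytes. With acetonitrile as the solvent, EtS comes off while EtG and the interferences are retained.

1. At position A, dispense 1 mL of 5:95 ammonium hydroxide (25% stock)/**acetonitrile** to collect EtS.
2. Over waste, dispense 1 mL of **1% formic acid in methanol**. Coming after ammonia, this removes interferences and spares EtG.
3. Still over waste, dispense 1 mL methanol, then dry for 3 minutes.
4. At position B, dispense 1 mL of **3% formic acid in methanol** to collect EtG.

Never send both eluates to one tube, because the resulting ammonium formate suppresses your signal. Dry them under nitrogen at 50 °C before uniting them in 100 µL of 0.1% aqueous formic acid.

Refill the reservoirs with fresh solutions each run, as both additives evaporate. These settings may not transfer exactly, so test all outputs, including waste, with spiked meconium, and use matrix-matched calibrators.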